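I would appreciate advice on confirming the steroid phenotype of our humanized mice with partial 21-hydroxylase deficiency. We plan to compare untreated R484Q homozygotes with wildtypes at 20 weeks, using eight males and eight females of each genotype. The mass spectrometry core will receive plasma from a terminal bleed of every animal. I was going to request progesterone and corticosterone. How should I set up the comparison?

Your two analytes are right. Marker choice becomes troublesome in urine, where tetrahydrocorticosterone can be undetectable even in wildtype males and so cannot show a fall. You are sending plasma, in which progesterone and corticosterone distinguish these genotypes in both sexes at 20 weeks.

Bleed all groups at the same time of day with minimal handling, and mix genotypes within assay batches. Compare mutants with wildtypes of their own sex, expecting higher progesterone and lower corticosterone. Submit the request as planned.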